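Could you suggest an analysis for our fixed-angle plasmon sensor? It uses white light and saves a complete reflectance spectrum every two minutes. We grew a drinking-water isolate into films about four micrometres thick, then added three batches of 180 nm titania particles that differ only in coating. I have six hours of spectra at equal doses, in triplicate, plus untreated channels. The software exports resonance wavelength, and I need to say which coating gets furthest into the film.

Go back to the spectra and extract the reflectance at the bottom of each dip. Resonance wavelength, like resonance angle, follows the refractive index close to the gold. Arriving particles raise it, but biofilm loosening lowers it and can dominate for your entire six hours. Particles near the gold also scatter light, which makes the dip shallower even during a blue shift.

1. Apply your usual lamp reference, without normalising spectra to their own extremes.
2. Fit each minimum locally for its reflectance R.
3. Subtract R at injection, then subtract the corresponding change in the untreated channels.
4. Rank coatings by how quickly and how far R rises and stays above the replicate scatter.

Do not rely on waveguide features, which can fade in films this thin.

The evidence for this readout is narrow and comes from angular scans, so check it on your instrument. Run for 24–48 hours to look for a late red shift beyond baseline, and locate labelled particles by confocal imaging, since restructuring alone can also raise R.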